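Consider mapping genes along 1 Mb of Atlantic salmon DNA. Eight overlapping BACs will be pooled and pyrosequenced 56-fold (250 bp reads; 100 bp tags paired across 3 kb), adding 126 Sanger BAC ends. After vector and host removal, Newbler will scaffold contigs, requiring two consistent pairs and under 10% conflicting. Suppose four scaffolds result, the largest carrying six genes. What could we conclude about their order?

Paired tags come from opposite ends of one DNA fragment, so tags landing in different contigs fix their order, orientation and approximate separation. BAC ends supply similar links over much longer distances.

Could the scaffolder have joined contigs that are not neighbours? That would require a repeat or chimeric fragments to produce agreeing false links with almost no opposition. Two pairs is only the minimum, and at this depth a true junction should usually be spanned by many, so a false join would tend to fail the conflict limit. Salmon DNA is rich in repeats, but its common Tc1-like elements, roughly 1.5 kb long, can be bridged by 3 kb pairs. Pooling only 1 Mb also excludes most competing copies elsewhere in the genome. Unresolved repeats are therefore much more likely to end a scaffold than to scramble it.

We can conclude that the six genes lie in the order and relative orientations shown on the largest scaffold, with distances approximate across gaps. Placing them relative to genes on the other three scaffolds requires the BAC overlap map or further links.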